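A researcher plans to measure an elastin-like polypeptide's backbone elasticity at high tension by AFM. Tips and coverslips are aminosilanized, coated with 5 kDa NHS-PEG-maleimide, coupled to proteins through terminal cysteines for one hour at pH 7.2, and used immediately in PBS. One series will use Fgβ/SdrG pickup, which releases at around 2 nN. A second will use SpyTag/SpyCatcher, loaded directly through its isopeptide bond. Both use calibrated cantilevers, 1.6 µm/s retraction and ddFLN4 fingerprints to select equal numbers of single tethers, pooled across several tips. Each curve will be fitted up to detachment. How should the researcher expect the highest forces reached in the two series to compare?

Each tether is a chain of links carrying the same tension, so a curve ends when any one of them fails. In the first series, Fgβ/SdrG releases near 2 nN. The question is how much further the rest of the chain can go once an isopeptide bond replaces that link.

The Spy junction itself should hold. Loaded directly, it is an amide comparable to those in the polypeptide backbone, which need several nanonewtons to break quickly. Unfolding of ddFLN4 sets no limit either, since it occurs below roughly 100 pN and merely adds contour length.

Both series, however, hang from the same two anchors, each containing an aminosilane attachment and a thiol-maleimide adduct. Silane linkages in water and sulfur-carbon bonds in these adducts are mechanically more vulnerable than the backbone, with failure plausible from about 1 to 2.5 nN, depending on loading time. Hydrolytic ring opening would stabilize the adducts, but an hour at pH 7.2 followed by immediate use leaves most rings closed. Does reaching 2 nN with SdrG show that such fresh adducts can bear that force? It need not, because SdrG lets go and leaves its anchors, especially on the tip, to be loaded again. A Spy tether is pulled only once, to destruction.

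That difference in history is as far as deduction goes. Its effect has been observed experimentally: covalent pickup on untreated maleimide anchors tends to give the lower maximum. The probable cause is that stretching promotes ring opening, so repeatedly loaded anchors strengthen, while covalent tethers break with their rings still closed. This rests on limited evidence, and the size of the drop is not predictable.

The Spy series is therefore likely to end below the roughly 2 nN reached with Fgβ/SdrG, which should supply the high-tension fits. If covalent pickup must reach further, a small trial of anchors pre-hydrolyzed in mildly alkaline buffer against untreated ones would show whether that helps.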